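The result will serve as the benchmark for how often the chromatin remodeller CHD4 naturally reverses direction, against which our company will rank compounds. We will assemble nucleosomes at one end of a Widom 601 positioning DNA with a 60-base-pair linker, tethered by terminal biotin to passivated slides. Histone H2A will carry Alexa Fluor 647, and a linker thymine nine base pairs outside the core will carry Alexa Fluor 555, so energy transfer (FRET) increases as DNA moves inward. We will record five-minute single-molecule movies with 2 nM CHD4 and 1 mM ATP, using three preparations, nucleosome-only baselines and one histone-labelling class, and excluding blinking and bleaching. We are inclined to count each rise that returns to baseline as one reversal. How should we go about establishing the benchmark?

Counting a rise and return as a reversal requires that FRET can fall only when DNA moves back out. Blinking or bleaching of the acceptor would break that rule, but both are excluded. Mixed histone labelling is also dealt with, and the nucleosome-only movies will reveal spontaneous breathing.

That leaves me wondering where the donor actually travels. CHD4 tends to move an end-positioned nucleosome towards the middle of its DNA, which here means drawing in roughly 30 base pairs. The donor reaches the edge of the core after only nine. Further movement carries it around the octamer, and with about 80 base pairs per turn, another 20 is a quarter turn, a displacement of around six nanometres. That is comparable to the Förster radius. The donor could therefore approach the H2A acceptor, pass it and recede, producing a rise and return without any change of direction.

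The same journey takes a bulky, charged dye into the histone contacts. If it resists entry, the DNA might slip back, giving a real reversal caused by the label, though laboratories report mixed results on such dye interference. CHD4 binding and release could also bend the linker inward and let it relax. Nucleosome-only baselines reveal none of these, because all require enzyme. A compound that merely slowed sliding or weakened binding could then rank as a suppressor of reversals.

I am confident that the proposed count is ambiguous, although I cannot say what fraction of events would be false. I would build the benchmark on a construct with the donor at the short, exiting DNA end, leaving the entering linker unlabelled and carrying the tether. Forward sliding then moves the dye steadily away from the histones, so a sustained FRET fall followed by recovery is much better evidence of reversal. I would also record CHD4 without ATP to set the size and duration that an event must exceed. The number to rank compounds against is qualifying recoveries per observed sliding movement, counted while the donor remains within FRET range.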